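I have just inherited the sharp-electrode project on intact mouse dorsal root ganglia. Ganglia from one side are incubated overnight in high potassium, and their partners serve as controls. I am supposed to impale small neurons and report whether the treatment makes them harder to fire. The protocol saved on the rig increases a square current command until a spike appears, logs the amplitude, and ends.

Whatever the electrode, an abrupt command can outpace sodium channel inactivation and mask lost excitability. I will therefore give every cell 1 s ramps as well as 1 s steps, then count spikes at one through four times step rheobase.

Settings from cultures may not transfer, so I need pilot controls to choose a ramp ceiling that fires most cells. Neurons that answer steps but never ramps stay in my dataset, censored at that ceiling. My conclusion will rest mainly on ramp rheobase and the share of cells responding.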